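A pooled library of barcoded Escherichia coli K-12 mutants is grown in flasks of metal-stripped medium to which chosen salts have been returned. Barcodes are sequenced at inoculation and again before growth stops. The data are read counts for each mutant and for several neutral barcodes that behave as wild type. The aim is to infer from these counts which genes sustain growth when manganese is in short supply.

A barcode's read count is proportional to its share of the cells. Dividing by neutral counts cancels sequencing depth, so relative growth is

R = (mutant end / mutant start) / (neutral end / neutral start).

R falls below one only if the flask imposes a stress that the missing gene would have eased. Suppose the gene helps cells economize on manganese. If iron relieves the same shortage, perhaps by occupying enzymes that accept either metal, R stays near one whenever iron is supplied. Just 1 µM can suffice, and deeper sequencing cannot recover a difference that never arose.

It follows that the selection flask should lack manganese, iron and zinc. Stored metal can postpone starvation, so the overnight preculture should lack them too. Split it 1:100 into that medium alone, with each metal individually at 1 µM, and with the trio. Select barcodes whose low R rises toward one with manganese, retaining those that also respond to iron. The iron flask tests masking, which is not established across species.

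Withholding three metals leaves the cause ambiguous. Therefore retest individual mutants, requiring a defect with calprotectin but none with its variant that cannot bind manganese.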